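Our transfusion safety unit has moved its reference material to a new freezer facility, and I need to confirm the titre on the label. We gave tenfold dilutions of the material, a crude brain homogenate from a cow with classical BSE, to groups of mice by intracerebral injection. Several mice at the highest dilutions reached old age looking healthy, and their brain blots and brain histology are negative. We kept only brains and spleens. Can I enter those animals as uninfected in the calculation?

The answer depends on what the mice received. Negative brains in old survivors are inconclusive after intravenous exposure to infected blood products, where abnormal prion protein sometimes shows up only in stained spinal cord sections. You injected crude classical BSE brain directly into the brain, and brain testing is the established endpoint for that assay.

Enter those survivors as negative, with no need for cord tissue. Tabulate the positive fraction at each dilution, estimate the 50% endpoint by the Spearman-Kärber method, and compare the titre and its confidence interval with the label.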